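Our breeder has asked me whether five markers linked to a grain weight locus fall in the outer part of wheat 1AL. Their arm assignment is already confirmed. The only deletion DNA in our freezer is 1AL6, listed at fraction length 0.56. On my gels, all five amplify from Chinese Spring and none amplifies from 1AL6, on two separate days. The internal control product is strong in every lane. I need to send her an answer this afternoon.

I would hesitate if I had a band in 1AL6. That line retains some markers from the distal 0.61–1.00 bin, so a positive cannot prove a proximal position and needs 1AL3 and 1AL1 to settle it. But all five of mine are absent, and the internal controls show that the reactions worked. Retained sequence could add a band, but it could not remove one. The usual reading holds, and I will tell her that the results support a distal position for all five, without claiming that they lie next to one another.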